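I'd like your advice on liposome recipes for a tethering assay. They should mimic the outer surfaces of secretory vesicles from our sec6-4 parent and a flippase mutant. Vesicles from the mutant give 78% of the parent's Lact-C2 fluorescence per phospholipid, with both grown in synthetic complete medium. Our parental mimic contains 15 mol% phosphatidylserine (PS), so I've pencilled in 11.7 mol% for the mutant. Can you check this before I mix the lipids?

Your mutant recipe probably contains too much PS, because part of the fluorescence is independent of that lipid.

First, grow both strains alongside PS-free sec6-4 cho1Δ expressing the same probe, all in your synthetic medium with 1 mM ethanolamine. Next, measure vesicle fluorescence per phospholipid for each. Finally, assuming a linear response, use 15 mol% × (mutant − cho1Δ) / (parent − cho1Δ).

Synthetic medium can give a background near two-thirds of the parental signal, which would make your recipe about 5 mol%. That level is uncertain, so wait for your own measurement before mixing.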